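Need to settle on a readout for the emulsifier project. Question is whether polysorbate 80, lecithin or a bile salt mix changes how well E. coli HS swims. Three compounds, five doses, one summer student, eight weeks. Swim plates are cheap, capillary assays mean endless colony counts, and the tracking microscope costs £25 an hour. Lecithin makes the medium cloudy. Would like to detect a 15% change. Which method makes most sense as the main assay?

I would use tracking, because it measures swimming directly and can plausibly resolve 15%. Swim halos also reflect growth and chemotaxis, and bile salts can soften 0.3% agar even at 0.1%, mimicking better swimming. Capillary counts are too noisy.

Fifteen treatments plus three controls, across six independent cultures at ten minutes each, take 18 hours, so budget about £600 including a pilot to check variability. Record a few hundred cells per sample at fixed temperature and exposure time, keeping the compound present and reporting speed and motile fraction with cultures as replicates. Coat chambers with BSA, since surfactants alter sticking.

Try the top lecithin dose without cells first. If droplets confuse tracking, sonicate the stock or use fluorescent cells. If that fails, fall back on swim plates for lecithin only, with growth controls and a check that gel firmness is unchanged.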